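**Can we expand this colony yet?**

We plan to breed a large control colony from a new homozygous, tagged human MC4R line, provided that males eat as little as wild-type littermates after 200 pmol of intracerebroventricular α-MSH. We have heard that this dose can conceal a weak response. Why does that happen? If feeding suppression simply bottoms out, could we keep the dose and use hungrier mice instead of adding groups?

**Cause.** It is only partly known. In cells, human MC4R is roughly tenfold less sensitive to α-MSH than mouse MC4R. The high dose may push both genotypes to their maximum response, but this is unproven, so do not count on hunger to expose a deficit.

**Action.** Add the groups. Give both genotypes vehicle, 40 pmol and 200 pmol, confirm that littermates respond to 40 pmol, and test the genotype-by-dose interaction. A deficit at the low dose alone means reduced sensitivity. Expand the line as a normal control only if submaximal responses match.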